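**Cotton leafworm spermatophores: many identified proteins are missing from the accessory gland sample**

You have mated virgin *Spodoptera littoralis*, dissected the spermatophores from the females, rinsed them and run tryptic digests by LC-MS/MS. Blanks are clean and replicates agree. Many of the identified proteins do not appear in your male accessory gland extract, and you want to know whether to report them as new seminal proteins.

**Possible cause:** They may come from elsewhere in the male tract, or from the female, whose secretions can survive rinsing. Subtracting everything found in virgin females would also discard proteins that both sexes make.

**Remedy:** Try collecting spermatophores formed outside her. In the related *S. exigua*, a male parted from his mate after five minutes finishes the spermatophore alone. Test whether your species does so with a few pairs.

1. Pair virgins in the dark period and time the onset of coupling.
2. Ease them apart at five minutes and keep the male alive in a clean container.
3. Collect the spermatophore with clean forceps when growth stops. Accept it only if its bulb, neck and filling resemble those of a fresh natural specimen.
4. Snap-freeze promptly, extract with protease inhibitors and allow semi-tryptic peptides in the search, since male proteases can still cut proteins.

**Verification:** Purity is inferred, so compare the list with natural spermatophores and virgin tracts of both sexes.

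**If males stop after separation:** Dissect immediately after natural mating and mark shared proteins as uncertain in origin.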